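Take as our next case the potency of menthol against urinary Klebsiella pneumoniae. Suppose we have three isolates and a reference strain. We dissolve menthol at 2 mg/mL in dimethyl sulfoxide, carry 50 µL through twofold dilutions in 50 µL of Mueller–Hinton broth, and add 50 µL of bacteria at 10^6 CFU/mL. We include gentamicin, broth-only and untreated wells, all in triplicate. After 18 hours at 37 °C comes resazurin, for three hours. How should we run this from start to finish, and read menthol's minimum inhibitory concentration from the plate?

Living bacteria reduce blue resazurin to pink resorufin, so a blue well shows inhibition by anything present, including solvent. Our stock is neat dimethyl sulfoxide (DMSO). After inoculation, the first well holds 500 µg/mL menthol in 25% DMSO, the second 250 in 12.5%, and the third 125 in 6.25%. Roughly 10% DMSO or more can suppress Klebsiella, so the first one or two wells could stay blue without any menthol. None of our controls would reveal this.

We therefore make a stronger stock, say 100 mg/mL, and dilute it in broth to give a top final concentration of 1,000 µg/mL in 1% DMSO, noting any precipitation in the highest wells. We add a matching solvent-only series, inoculate to 5 × 10^5 CFU/mL, seal against menthol evaporation, and incubate and develop as planned.

Untreated and solvent wells must turn pink, broth alone must stay blue, and gentamicin must fall within the reference strain's range. We then read the lowest menthol concentration remaining blue across replicates. If all turn pink, we report no inhibition within the range tested.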